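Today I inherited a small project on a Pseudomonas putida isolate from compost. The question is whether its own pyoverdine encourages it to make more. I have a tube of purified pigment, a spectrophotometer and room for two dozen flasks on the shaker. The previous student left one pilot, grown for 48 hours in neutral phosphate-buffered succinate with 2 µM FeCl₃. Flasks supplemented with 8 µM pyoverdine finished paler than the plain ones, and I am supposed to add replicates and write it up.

A bright control is what ferric chloride tends to produce in neutral phosphate, because the cells cannot get enough iron. Supplying pyoverdine feeds them and lowers output, even if it also induces synthesis. More replicates would only repeat that ambiguity.

I need to change the salt. Fresh 2 µM ferrous sulfate can hold production near zero through two shaken days, with no chelator, although I cannot assume that the iron stays ferrous.

I will put iron-free medium in acid-washed flasks and add 0, 1 or 8 µM pyoverdine. Only then will I add 2 mL per liter of just-made, filtered 1 mM FeSO₄, so the pigment can catch iron before it precipitates. I will keep a ferric set for comparison. At 48 hours, supernatant A400 in a 1 cm cuvette, divided by 0.019, minus the supplement, gives new pyoverdine in µM.

This baseline is not established for my isolate. If the ferrous control makes pigment, I will find the lowest iron level that stops it. A rise above a quiet, well-grown control is what would show stimulation.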